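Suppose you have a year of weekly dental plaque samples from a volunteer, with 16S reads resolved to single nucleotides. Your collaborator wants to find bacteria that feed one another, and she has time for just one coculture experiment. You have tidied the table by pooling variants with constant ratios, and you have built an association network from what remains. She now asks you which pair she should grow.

Your tidying may have erased her best candidate, because close partners can keep a constant ratio. Meanwhile, your strongest edge might join two gene copies whose ratio drifts as strains turn over. So undo the pooling, classify each correlated pair, and search both sequences against whole genomes. Merge tight pairs that match exactly at separate loci in one genome. Separate those that clearly belong to different taxa, however steady they look. Flag the rest as unresolved. Then rebuild the network and offer her a separated pair, remembering that they may merely share a habitat.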